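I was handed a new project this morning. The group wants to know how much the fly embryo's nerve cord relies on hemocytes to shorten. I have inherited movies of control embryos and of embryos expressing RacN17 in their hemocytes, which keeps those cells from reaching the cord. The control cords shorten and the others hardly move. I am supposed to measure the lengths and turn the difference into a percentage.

But where did those cells go? They are stuck in the head, still depositing collagen IV. Such embryos develop herniated guts and deformed cords, and they condense less than embryos with no hemocytes, so my percentage would overstate the requirement. I need the cells gone. I will use a serpent allele that prevents their formation and stain whole embryos, heads included, at stages 13–14 and later. With S as the fraction of starting length lost, I will report 1 − S(depleted)/S(control), using age-matched siblings and analyzing damaged embryos separately.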